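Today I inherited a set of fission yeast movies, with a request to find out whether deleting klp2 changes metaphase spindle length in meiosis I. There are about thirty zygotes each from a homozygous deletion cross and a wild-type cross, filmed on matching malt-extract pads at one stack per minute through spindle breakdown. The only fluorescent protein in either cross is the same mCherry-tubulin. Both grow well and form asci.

Can I treat the wild-type cross as my baseline? I would hesitate if it carried a fluorescent motor, because such fusions can pass growth and spore checks while working poorly in meiosis I. I might then be comparing a deletion with a partial mutant and underestimating the difference. Here the only label is on tubulin, and both crosses share it. The control's Klp2 is the native protein, so the ordinary comparison is the right one.

I will hide the genotypes, measure pole-to-pole distance in three dimensions in each frame, and plot length against time. On each trace I will mark the plateau between the end of assembly and the start of anaphase elongation, using the same rule throughout. Averaging over that plateau gives one length per zygote, which keeps me from counting successive frames as independent observations.

Then I will plot the individual values, check that imaging days agree, and report the difference between genotypes with its confidence interval. The movies in hand are enough to start this afternoon.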